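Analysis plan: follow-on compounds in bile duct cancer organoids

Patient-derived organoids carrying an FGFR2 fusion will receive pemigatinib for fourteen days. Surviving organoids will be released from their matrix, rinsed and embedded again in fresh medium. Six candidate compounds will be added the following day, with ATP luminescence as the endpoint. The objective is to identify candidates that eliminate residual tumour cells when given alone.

**Primary requirement.** Single-agent classification will require verified FGFR2 activity in matched vehicle wells at dosing and readout. Rinsed organoids may remain inhibited, so comparison with vehicle alone could conceal a combination effect. This is a precaution, as persistence in this model is unestablished.

**Target recovery.** Identically handled organoids will be blotted at both assay times and on days 0, 1, 3, 7 and 15. Recovery will be calculated as (r_washout − r_on-drug)/(r_parental − r_on-drug), where r is phosphorylated over total fusion protein. Phospho-ERK will not qualify, because bypass signalling can restore it.

**Comparisons.** Candidates will be tested in parental, continuously treated, freshly rinsed and earliest-recovered organoids, the last with and without pemigatinib. Tolerance will be reassessed then, since it can reverse. A parental pilot will fix assay length. Results will be expressed against both vehicle and time-zero cell counts.

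**Interpretation.** Killing of recovered organoids without pemigatinib will support independent activity. Joint loss of tolerance and sensitivity will be recorded as unresolved. Results lacking verified recovery will be labelled "in inhibitor-free medium, with continued FGFR2 suppression possible."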